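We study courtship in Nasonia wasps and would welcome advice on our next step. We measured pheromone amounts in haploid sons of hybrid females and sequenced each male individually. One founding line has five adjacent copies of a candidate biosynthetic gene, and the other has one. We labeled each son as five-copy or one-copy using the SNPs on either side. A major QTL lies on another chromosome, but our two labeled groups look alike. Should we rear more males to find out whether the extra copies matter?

Your copy labels were inferred from neighboring SNPs, and nobody has counted the copies in the sons. Tandem arrays can change size within a cross while those SNPs remain the same, which could make your groups much closer in dosage than their labels suggest. I do not know whether this array is unstable, so check before rearing anything.

Calculate each phenotyped male's count as mean deduplicated coverage over the repeat unit divided by coverage over single-copy flanks. Plot the counts under your existing labels. The difference between group means, divided by four, is the retained fraction f. If the effect is linear, comparing labels takes roughly 1/f² times as many males as it would under faithful inheritance.

Now split the males by major-QTL allele and regress pheromone amount on measured copies in each set, since one allele could mask the response. Give both confidence intervals, look for a plateau, and repeat among males with the five-copy line's flanks to distinguish dosage from linked variants. If the labels prove accurate, your original comparison was a fair test of the average effect.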